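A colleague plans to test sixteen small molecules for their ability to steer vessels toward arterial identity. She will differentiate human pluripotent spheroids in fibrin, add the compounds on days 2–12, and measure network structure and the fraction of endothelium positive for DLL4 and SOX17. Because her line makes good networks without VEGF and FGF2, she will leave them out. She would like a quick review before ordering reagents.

The main change I recommend is to restore the factors in a parallel set of gels. Good basal controls show that the cells can form vessels unaided, but they do not show that compounds will act the same way with supplements.

In a line where controls look alike in both media, the Notch inhibitor DAPT leaves thinner, shorter vessels in basal medium and no evident vessels with VEGF and FGF2. In that same line, 8Br-cAMP makes endothelial sheets that a basal screen misses. Both pathways are natural targets in an arterial screen. Those effects concern structure, so whether her marker responses also depend on medium is something she will need to measure.

She should run all sixteen compounds with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, and compare each with its own medium's vehicle. Sheets and rounded cells need separate scores, because marker-positive cells need not be in vessels. A hit confined to supplemented gels should be described as just that, without calling it angiogenesis-specific.

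I would approve the plan with both media and have her order for twice the cultures.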